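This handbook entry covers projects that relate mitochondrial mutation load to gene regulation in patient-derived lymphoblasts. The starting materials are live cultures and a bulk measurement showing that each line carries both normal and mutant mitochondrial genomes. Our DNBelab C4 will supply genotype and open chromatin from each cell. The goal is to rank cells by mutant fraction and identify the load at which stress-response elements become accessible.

The customary preparation borrows formaldehyde fixation from 10x, but on C4 this leaves mitochondrial fragments below about a fifth of the library. Sparse counts misrank cells and blur any threshold.

1. Fix washed cells in 1 mL of precooled absolute methanol on ice for 10 minutes. This increases the mitochondrial share severalfold, perhaps by avoiding crosslinks that block PCR.
2. Centrifuge at 300 × g for 5 minutes at 4°C, and repeat with 1 mL of cold PBS to remove the fixative.
3. Permeabilize in ATAC lysis buffer containing 0.1% NP-40 as its only detergent for 10 minutes on ice. Cells must stay whole to retain mitochondrial DNA.
4. Wash three times to remove detergent, then count and tagment.
5. Check yield and transcription start site enrichment in a pilot, because the supporting evidence is limited and cell types differ.
6. Mask nuclear copies of mitochondrial DNA before alignment, since they distort allele counts. Estimate the threshold using only well-covered cells.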